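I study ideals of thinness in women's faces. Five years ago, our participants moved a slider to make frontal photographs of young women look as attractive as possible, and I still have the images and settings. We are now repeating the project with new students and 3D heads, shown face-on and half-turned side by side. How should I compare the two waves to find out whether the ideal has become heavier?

Give the new students the old photographs. Otherwise, year and display change together, and the display alone could create your trend. For young men's faces, two-view 3D tends to be set around one and a half BMI units heavier than frontal photographs, enough to remove an apparent wish for slimming. Swapping similar raters or the faces behind the transform does comparatively little. The evidence is narrow, so measure the offset for women's faces yourself.

Photograph your scanned women too, and build both transforms from the same individuals. Have every participant adjust the archived photographs, new photographs and 3D heads in randomized blocks. Then calculate two quantities.

The change between waves is the current mean for the archived photographs minus their original mean.

The format offset is each participant's 3D setting minus her setting for the matched new photographs, averaged across participants.

Also test each set against its starting BMI. If heavier choices appear only with the scans, you have no evidence that the ideal has changed.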